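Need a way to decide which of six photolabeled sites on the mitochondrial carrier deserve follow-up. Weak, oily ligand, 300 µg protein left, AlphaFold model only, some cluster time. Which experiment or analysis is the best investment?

I'd split the protein between a probe titration and competition with the parent, read by targeted MS. An oily probe labels lipid-facing surfaces readily, so protection is good evidence, but a real site may resist it if the probe binds more tightly or both fit the pocket.

1. Recheck the six spectra first, dropping doubtful assignments and grouping residues that could share a pocket.
2. Use about 30 µg to confirm that parallel reaction monitoring detects the adducts from 10 µg samples.
3. Run four probe concentrations across its active range in duplicate, using 80 µg. Plot each peptide's labeled area over labeled plus unlabeled area. Compare shapes, since heights depend on local chemistry. An early plateau suggests a saturable site, and linear growth weak or nonspecific binding.
4. Run vehicle and three competitor concentrations in triplicate, using 120 µg. Keep the probe low, hold solvent and detergent constant, and stay below the parent's solubility limit. That leaves about 70 µg for controls and repeats.
5. Look for sites that fall progressively while others hold steady. A uniform drop suggests probe sequestration, which a similarly oily inactive analog would help expose.
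6. Rank protected sites that label at low probe first and nonsaturating sites last. Unprotected sites that saturate are unresolved and may be probe-specific, so advance them if modeling or functional data support a pocket. Take the best two into mutagenesis and transport assays.

If solubility prevents competition, a known inhibitor of the carrier is a good alternative, although protection could reflect a conformational change.

The cluster time is best used to model both the cytoplasm-open and matrix-open states from homolog structures, then run short membrane simulations of probe and parent to choose mutations. The pocket can lie one or two helical turns from the labeled residue. Docking scores for a weak, oily ligand on one AlphaFold conformation won't rank the sites reliably.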